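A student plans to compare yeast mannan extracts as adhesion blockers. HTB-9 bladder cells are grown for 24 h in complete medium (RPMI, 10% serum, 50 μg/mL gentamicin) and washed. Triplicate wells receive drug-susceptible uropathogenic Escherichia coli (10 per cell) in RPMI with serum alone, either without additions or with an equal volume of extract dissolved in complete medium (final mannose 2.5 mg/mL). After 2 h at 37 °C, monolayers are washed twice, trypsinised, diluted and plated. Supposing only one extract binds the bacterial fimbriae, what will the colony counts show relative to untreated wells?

Colony counts measure bacteria that are both cell-associated and alive, so they reflect adhesion only if survival is similar across wells. Could the extract additions harm the bacteria? Mannan itself is unlikely to, and mannose at 2.5 mg/mL, roughly 14 mM, is a usable nutrient with little osmotic effect.

The diluent is a different matter. The extracts are dissolved in complete medium containing 50 μg/mL gentamicin, so adding an equal volume gives 25 μg/mL. Susceptible E. coli are typically inhibited by roughly 0.5–2 μg/mL, and gentamicin kills rapidly at ten or more times that concentration. Two hours at 37 °C should kill nearly all extracellular bacteria, attached or free. Only the few that enter bladder cells early would be protected. The untreated wells, having been washed and given antibiotic-free medium, allow normal attachment and growth.

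Any effect of fimbrial binding will be swamped by this killing. To detect it, the student must dissolve the extracts in antibiotic-free medium, add the same volume of that medium to the controls, and confirm that total viable bacteria are similar across conditions.

As planned, all the extracts will give very few or no colonies, probably orders of magnitude below the untreated wells, and the counts will not reliably identify the one that binds the fimbriae.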